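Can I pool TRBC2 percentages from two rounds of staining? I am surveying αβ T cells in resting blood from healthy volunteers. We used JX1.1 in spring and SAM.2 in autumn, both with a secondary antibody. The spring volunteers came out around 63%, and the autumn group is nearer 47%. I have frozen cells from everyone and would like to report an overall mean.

A pooled mean would probably be too low, because SAM.2 can miss dim cells that JX1.1 detects. This does not happen in every laboratory, so check by restaining your aliquots with each clone plus conjugated anti-TRBC1. Gate live CD3+TCRγδ− singlets. Choose a clone giving two distinct clusters and at most about 3% double negatives, then count everyone's TRBC2+ cells over that entire gate. Rescaling to single positives will not remove the bias. If neither clone passes, report the TRBC1-negative fraction as inferred, but only for healthy cells showing two clean peaks.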